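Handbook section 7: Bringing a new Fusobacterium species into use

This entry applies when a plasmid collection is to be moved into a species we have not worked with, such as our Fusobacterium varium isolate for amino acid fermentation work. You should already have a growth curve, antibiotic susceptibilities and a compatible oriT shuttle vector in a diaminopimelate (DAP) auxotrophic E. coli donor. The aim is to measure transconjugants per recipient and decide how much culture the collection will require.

1. Divide each of several independent, washed recipient cultures into three portions. Paired portions separate treatment effects from culture variation.
2. Give one portion 12% (vol/vol) ethanol for 15 minutes, give another 42°C for 15 minutes, and leave the third untreated. Adopting heat by habit could waste most of the attainable yield. In F. animalis, ethanol can give roughly fourfold more transfer where heat offers little. That evidence is narrow and may not extend to F. varium.
3. Wash every portion before adding donor, so that ethanol never enters the mating.
4. Mate anaerobically with DAP, then select without it to eliminate the donor.
5. Count viable recipients before and after treatment, and compare total transconjugants as well as frequency. Killing recipients can improve the ratio without adding colonies. If survival is poor, lower the dose or shorten the exposure.
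6. Prepare at least k × ln(20k) divided by your measured frequency in recipients, which gives about 95% odds of recovering k equally abundant plasmids. At the untreated F. animalis frequency of 10^-8 to 10^-7, even eight plasmids need 0.4 to 4 billion cells.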